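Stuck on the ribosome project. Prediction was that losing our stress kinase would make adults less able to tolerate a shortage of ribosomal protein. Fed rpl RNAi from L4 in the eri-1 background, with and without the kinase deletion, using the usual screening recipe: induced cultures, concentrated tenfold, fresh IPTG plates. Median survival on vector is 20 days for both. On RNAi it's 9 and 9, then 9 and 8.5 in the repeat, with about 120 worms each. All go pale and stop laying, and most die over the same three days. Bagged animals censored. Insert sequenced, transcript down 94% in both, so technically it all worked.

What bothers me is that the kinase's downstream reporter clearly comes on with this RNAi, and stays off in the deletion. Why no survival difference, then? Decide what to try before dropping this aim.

My best bet is that the knockdown is too severe. At 94%, the kinase can signal, but probably can't rescue animals so short of ribosomes, so both genotypes die together. Titrate before dropping the aim.

The right dose varies by clone, so pilot 1, 0.25 and 0.1 mM IPTG in cultures and plates, with identically induced vector controls. Since eri-1 enhances RNAi, you may also need to mix RNAi bacteria with vector at 100, 30, 10, 3 and 0%, holding total density constant. Run both genotypes. Look for doses that still induce the reporter but give medians around 16 to 17 days with the kinase intact, then repeat those with 120 worms each and confirm similar knockdown. Record bagging by genotype, since censoring could hide a difference.

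If titration is erratic, try a 24 to 48 hour pulse and score recovery of laying, bearing in mind that RNAi can persist. If the genotypes still match across intermediate doses with the reporter on, I'd drop the survival aim.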